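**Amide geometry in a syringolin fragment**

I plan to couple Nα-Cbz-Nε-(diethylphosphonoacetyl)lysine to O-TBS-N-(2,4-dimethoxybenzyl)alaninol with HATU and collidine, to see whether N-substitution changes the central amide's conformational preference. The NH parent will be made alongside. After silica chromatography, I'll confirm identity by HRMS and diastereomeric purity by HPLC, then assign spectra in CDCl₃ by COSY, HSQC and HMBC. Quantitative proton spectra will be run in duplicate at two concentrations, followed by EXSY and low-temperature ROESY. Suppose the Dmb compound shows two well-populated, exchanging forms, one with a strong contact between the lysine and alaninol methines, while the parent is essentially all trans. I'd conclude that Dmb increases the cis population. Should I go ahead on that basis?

Two sets of signals could come from something other than rotation about the central amide. The activated lysine may wait some time for this hindered secondary amine, giving it a chance to epimerize. However, Cbz protection and collidine limit that risk, HPLC checks it, and epimers would not exchange in EXSY. Trace acid in CDCl₃ could remove some TBS during long acquisitions, but that would produce a growing, chemically distinct species rather than a reversibly exchanging partner.

The Cbz carbamate and side-chain amide can also rotate. Both are secondary and should strongly favor one form, and neither rotation would bring the two methines together across a trans central amide. A strong contact between those protons is what you expect when the lysine alpha carbon and alaninol methine carbon lie on the same side of the C–N bond.

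A molecule could switch rotamers during the ROESY mixing time and carry its magnetization along, making the contact appear in the wrong form. Cooling slows that process, and a relayed peak should be weaker than its source, so it would not explain a strong contact in just one form. Cooling may also shift the populations, but you are using ROESY to assign geometry and the quantitative spectra to measure amounts.

Finally, the phosphonate and NH groups can hydrogen-bond in chloroform. Your two concentrations test for appreciable aggregation, while intramolecular bonding is part of the preference being measured. The parent carries the same side chain and protecting groups, so the comparison fairly isolates the replacement of NH by N-Dmb.

I would go ahead as planned. Given those results, I would be quite confident that Dmb increases the cis population of this fragment in CDCl₃, with cis referring to the two backbone carbons. The risk of mistaking another process for that change looks low.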